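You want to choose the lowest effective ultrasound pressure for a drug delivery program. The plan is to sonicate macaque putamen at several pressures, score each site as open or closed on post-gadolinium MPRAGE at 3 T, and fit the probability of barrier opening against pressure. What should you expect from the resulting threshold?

Each score arises from gadolinium entering tissue and brightening it enough for a reader to notice. MPRAGE can leave real putamen openings hard to see, so your threshold could come out too high. T1-SPACE, a variable-flip-angle 3D turbo spin echo, can make such sites distinct, although labs report mixed results. Acquire it too (TR 700 ms, TE 6.4 ms) for two to four sessions, matching resolution and alternating order. Compare target contrast and false foci on the untreated side. Fit SPACE scores if it wins in both orders, and otherwise use MPRAGE with baseline subtraction.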